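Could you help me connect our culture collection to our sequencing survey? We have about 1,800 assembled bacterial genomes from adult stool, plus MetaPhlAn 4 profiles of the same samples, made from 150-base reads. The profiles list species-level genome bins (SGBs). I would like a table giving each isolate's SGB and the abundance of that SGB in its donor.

Plan to establish what MetaPhlAn calls your isolates before joining anything. It detects marker genes, so its label can differ from the nearest whole-genome match for an entire bin, even with matching databases. Those isolates would appear absent or inherit another bin's abundance.

1. Run FastANI against your release's SGB centroids or representatives. Provisionally accept best hits above 94% identity and 30% aligned fraction.
2. Select all failures and random members of every bin, however strong its matches. Three to five each is an untested starting point.
3. Simulate 150-base reads from each genome separately with ART at tenfold coverage.
4. Profile them with the survey's exact version, database and settings, expecting one dominant SGB apiece.
5. Cross-tabulate the labels. Keep agreements, and relabel a whole bin when all tested members return the same alternative. If results are mixed, profile every member and decide individually.
6. Give FastANI failures their MetaPhlAn label, excluding genomes that neither method assigns.

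Record both labels and your decision, then join on the identifier exactly as printed, including any group suffix.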